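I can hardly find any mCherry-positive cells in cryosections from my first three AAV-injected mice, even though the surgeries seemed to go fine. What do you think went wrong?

If the tissue was frozen unfixed, my best bet is that the mCherry leaked out of the sections. Free mCherry, including that made after a 2A or IRES, is soluble, so it escapes once a section thaws or meets buffer, and fixing on the slide is often too late. If you perfused with fixative, or your mCherry is fused directly to a channel or receptor, start with the second cause below.

- For processing loss, perfuse with 4% paraformaldehyde, postfix for a few hours to overnight, and sink in 30% sucrose before freezing. If you need unfixed tissue for RNA, try embedding it fresh and keeping sections frozen until rapid dehydration in ethanol and xylene. This can preserve tdTomato or GFP in brain somata, but needs checking for mCherry. Failing that, use an anchored reporter such as H2B-mCherry, or a multipass transmembrane fusion such as ChR2-YFP if you need cell shape.
- The injection may have missed or refluxed, which can happen in a surgery that looks perfect. Check coordinates with dye, watch that the meniscus moves, inject at about 50 to 100 nl per minute for brain, and wait five to ten minutes before withdrawing.
- Expression may be too early or weak. Allow three to four weeks, and amplify with an anti-RFP antibody, especially for fusions such as DREADD-mCherry.
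- The vector may be unsuitable or degraded. Confirm that the serotype and promoter suit your cells, and that a DIO or FLEX construct went into Cre-positive mice. Use a fresh aliquot, typically at 10^12 to 10^13 vg/ml.

The quickest check is to look at a known positive slide to verify your filters, then examine a freshly cut section through the injection site, dry and unwashed. A red glow that disappears with buffer points to leakage, though unfixed sections can lose their signal within seconds of thawing. Bright cells in the wrong place mean targeting. If you see nothing, run RT-qPCR with a no-RT control, or RNAscope, for mCherry on leftover tissue. Abundant transcript means the virus worked and the problem is protein retention or detection.

Before injecting another cohort, give one mouse a fresh aliquot mixed with a few green fluorescent beads, then perfuse at four weeks and immunostain. Beads on target without mCherry would justify trying a different virus lot or serotype.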